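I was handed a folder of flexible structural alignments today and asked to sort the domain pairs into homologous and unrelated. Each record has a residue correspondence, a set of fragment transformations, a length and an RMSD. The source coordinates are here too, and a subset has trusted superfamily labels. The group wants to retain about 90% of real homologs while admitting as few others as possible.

What does that RMSD measure? If each fragment was moved first, it mostly reflects local resemblance, and unrelated domains have plenty of that. Bending will flatter my negatives too, whatever the bend penalty. I need the correspondences, but I should throw away the transformations.

I'll pull the N matched Cα pairs from the source coordinates, using the list from before any distance-cutoff extension if it exists. Then I'll center both sets, find one proper rotation R with the Kabsch algorithm, and compute √(Σ‖aᵢ − Rbᵢ‖²/N). I must leave outliers in, because they reveal mismatched arrangements.

My score will be RMSD − mN, with low values meaning homologous. I'll tune m and the cutoff on training pairs for maximum rejection at 90% sensitivity.

The new RMSDs should mostly be higher. I don't know how much separation I'll gain, so I'll compare both versions at equal sensitivity on withheld superfamilies, counting hard and random negatives separately. I'll inspect hinged proteins by eye and treat calls within a shared fold as uncertain.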